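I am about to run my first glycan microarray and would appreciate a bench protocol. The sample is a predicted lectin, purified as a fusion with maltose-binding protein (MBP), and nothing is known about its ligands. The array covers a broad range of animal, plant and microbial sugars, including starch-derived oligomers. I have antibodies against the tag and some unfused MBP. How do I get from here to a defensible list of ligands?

A quick screen would probably label your protein a starch binder, because MBP binds those spots itself. Adding 10 mM maltose may not save you. Although that is around 10,000 times its Kd, signals can survive on maltotriose and longer maltodextrins.

A competitor weakens single-site binding by 1 + [competitor]/Kd. At 10 mM, this is about 10,000 for maltose (Kd near 1 µM) and 60,000 for maltotriose (near 0.16 µM). The extra margin matters against tight printed ligands, especially as crowded spots and clustered antibodies probably add avidity.

1. Prepare PBS or TBS at pH 7.4 with 0.1% BSA, any necessary metal ions and **10 mM maltotriose**.
2. Check that your antibody detects MBP with ligand bound.
3. Hold the fusion in the buffer for 15 minutes. Precomplexing it with the antibodies can boost weak signals.
4. Prepare two samples of unfused MBP with the same molarity and detection. One gets maltotriose throughout, and the other gets none.
5. Incubate each sample on its own array. If antibodies follow separately, add maltotriose to them for the blocked samples.
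6. Wash twice with 0.01% Tween-20 in buffer and once with detergent omitted. Blocked samples need **1 mM maltotriose every time**.
7. Spin dry and scan.
8. Read the controls first. Maltodextrins should be bright without competitor and dark with it, including the longest chains. Otherwise, if signal lingers, repeat with less protein or more maltotriose in the washes.
9. Report only glycans that are positive across all replicates and negative with blocked MBP.

These conditions rest on limited evidence. The wash recipe is the less certain part, and neither TBS nor sequential detection has been tested, so rely on your controls.

Finally, dark starch spots cannot exclude α-glucan recognition, as maltotriose may inhibit the lectin itself. To settle that, switch tags or cleave off MBP, allowing for considerable losses if cleavage is incomplete.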